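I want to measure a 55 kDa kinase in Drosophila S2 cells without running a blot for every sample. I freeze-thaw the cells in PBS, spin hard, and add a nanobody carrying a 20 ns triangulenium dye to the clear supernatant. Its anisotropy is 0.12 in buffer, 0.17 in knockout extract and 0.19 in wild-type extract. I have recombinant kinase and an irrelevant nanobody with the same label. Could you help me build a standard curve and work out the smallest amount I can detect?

Digest the DNA and RNA in your extract before you build the curve. Both survive a hard spin, and they are the first suspect for that 0.17 in a sample with no kinase.

Anisotropy follows r = r0/(1 + τ/θ), with r0 near 0.4, τ the dye lifetime and θ the rotational correlation time. Your free probe has a θ of about 9 ns, and lengthening it by half raises r to 0.16. Long nucleic acids may do this by raising viscosity or binding the cationic dye. Subtracting a blank removes the offset but leaves you with a narrowed range.

1. Freeze-thaw three times in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. The enzyme needs magnesium.
2. Add a Benzonase-type nuclease that cuts both DNA and RNA. Start with 90 minutes at 37 °C for 50 million cells per mL, or try a colder digestion if the kinase is unstable.
3. Spin at 20,000 × g for 20 minutes at 4 °C. Incubate the supernatant with probe for 10 minutes and read.
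4. Compare the irrelevant nanobody in buffer, digested extract and extract incubated without enzyme. Increase dose or time until the background plateaus, and confirm by immunoblot that the kinase stays intact and soluble.
5. If an offset remains, check optical background with probe-free extract, then check nonspecific binding.
6. Subtract a parallel irrelevant-nanobody reading from each sample.
7. Spike recombinant kinase into identically digested knockout extract, staying below saturation. Top up with knockout extract so that every well holds the same total amount.
8. Calculate the detection limit as 3.3σ/slope, where σ is the standard deviation of digested, kinase-free blanks.

The mechanism is unproven, and the benefit in fly cells needs measuring. Report the drop you see in step 4 as nuclease-sensitive background.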